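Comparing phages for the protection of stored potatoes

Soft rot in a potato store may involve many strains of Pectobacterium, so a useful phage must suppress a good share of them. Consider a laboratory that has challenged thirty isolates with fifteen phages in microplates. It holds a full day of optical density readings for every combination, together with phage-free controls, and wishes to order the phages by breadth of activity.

For each combination, divide the infected culture's area under the curve by that of its own control, taking both from infection to 24 hours. A ratio below 0.8 indicates susceptibility if it lies outside control variation. Record speed separately, as the time when the running ratio first falls below this threshold.

The conventional virulence index ends when the control enters stationary phase, so phages that lyse later receive no credit, however many strains they attack. How common this is among soft rot phages is uncertain. Calculate both scores and examine the curves wherever they disagree.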